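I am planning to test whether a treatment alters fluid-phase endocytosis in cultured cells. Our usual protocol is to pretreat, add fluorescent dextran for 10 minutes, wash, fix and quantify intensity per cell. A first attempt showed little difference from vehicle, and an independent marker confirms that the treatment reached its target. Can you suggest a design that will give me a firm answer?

Shorten the labeling to about 1 minute, and measure outflow in its own experiment. Ten minutes gives cells time to send much of the dextran back out, so a treatment that hinders traffic both ways may appear inert. For scale, S2R+ cells can lose some 40% in 5 minutes, and Latrunculin A's inhibition of that loss conceals an entry reduction exceeding half. Other systems may differ, which this design will reveal.

1. Give individually timed dishes 1–2 mg/mL dextran for 1, 3, 5 or 10 minutes, with treatment totaling 30 minutes in each. Never lengthen the shortest pulse to gain brightness.
2. Preload untreated dishes for about 2 hours, wash, and chase with treatment or vehicle, sampling heavily in the first 5 minutes.
3. Calculate k as the starting fractional loss per minute. Make sure your briefest pulse is below 0.2/k and lies where controls rise linearly.
4. Neutralize fixed FITC samples with 30 mM ammonium chloride.

Judge entry from the briefest pulse. If its deficit vanishes later and the chase is slowed, your treatment inhibits both entry and exit.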